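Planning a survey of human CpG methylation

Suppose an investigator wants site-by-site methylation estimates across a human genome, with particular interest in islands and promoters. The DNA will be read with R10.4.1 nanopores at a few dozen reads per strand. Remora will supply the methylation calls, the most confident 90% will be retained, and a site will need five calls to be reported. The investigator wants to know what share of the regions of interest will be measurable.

Each read crossing a CpG yields a methylation call with its own confidence. A site's usable coverage is the number of calls that pass the threshold, and failures are unevenly distributed. Islands, promoters and GC-rich regions lose disproportionately, so a prediction from mean coverage understates their dropout. At about 36x per strand, filtering may take roughly a tenth of island sites below five calls, although that figure has little evidence behind it. Why confidence is low there is unknown.

The gaps also depend on methylation state. Unmethylated sites disappear far more often than fully methylated ones, though about half of those missing would be missed without filtering too.

Assess the loss in pilot or existing data as follows.

1. Set one confidence threshold for the whole genome.
2. Tabulate total and passing calls at each site, treating strands as the final analysis will.
3. Within each genomic context, count sites with at least five total calls but fewer than five passing calls. List sites that started below five separately.
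4. Base power calculations on passing calls in the targets.
5. Flag surviving sites that lost a larger fraction of calls than the genome as a whole. Expect about two-fifths of island sites to qualify. In CpG-rich promoters, precision in calling flagged sites methylated is roughly 7 to 10 percentage points below that of such promoters overall.

When few targets are lost or flagged, proceed and report the loss. When many are, use Rockfish, which keeps every call, recovers more unmethylated sites and is more accurate at flagged CpG-rich promoter sites. It is computationally expensive, does not consistently improve genome-wide correlation with bisulfite, and cannot distinguish 5mC from 5hmC.

A project needing that distinction should retain Remora. Extra sequencing is worth trying where raw depth is near the minimum, although rescue is unproven. Keep the original threshold unless a looser one has been validated against bisulfite data.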